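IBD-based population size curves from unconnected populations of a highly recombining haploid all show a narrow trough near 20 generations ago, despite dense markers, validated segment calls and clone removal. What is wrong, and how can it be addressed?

The same narrow trough in unconnected populations most likely comes from the inference step. My first suspect is siblings and other immediate relatives left after clone removal. Their segments, from ancestors under 1.5 generations ago, can distort an IBDNe fit near generation 20 even when called correctly. This may be only part of the cause and may not hold in every system, so check it in yours.

Simulate a constant population with your genetic map and sample size, and analyse the true segments with and without those younger than 1.5 generations. A trough that shrinks on removal implicates relatives. In real data, segment ages are unknown, so divide each pair's total IBD by the map length and refit after pruning relatives at several thresholds from 0.5 down to 0.25. Calibrate this rough proxy in your simulations, since excessive pruning inflates recent estimates.

- Keep the cutoff near 2 cM if calls are reliable there. Raising it retains relatives' long segments and degrades older estimates. Report only the period that simulations recover.
- If the fit still oscillates, use stronger smoothing, as in HapNe-IBD, or fit a few epochs. Check that chromosome ends and minimum region lengths are handled sensibly, since defaults were chosen for humans.
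- If haploids were coded as homozygous diploids, check that each segment is counted once and the assumed number of haplotype pairs matches. Allow for selfing or asexual generations too, since these rescale time.
- If sharing piles up at the same loci across populations, mask them and refit, because parallel selection produces real segments that mimic a bottleneck.

Treat the trough as history only if it survives these checks and an independent method supports it.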